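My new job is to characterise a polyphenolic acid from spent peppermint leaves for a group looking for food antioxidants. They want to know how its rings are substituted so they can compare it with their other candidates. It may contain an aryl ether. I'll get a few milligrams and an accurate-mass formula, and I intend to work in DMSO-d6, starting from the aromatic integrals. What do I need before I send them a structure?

I need the hydrogens to add up. Total H minus OH and COOH gives my C–H target, and the first spectrum only tells me the least I have.

I'm thinking of salvianolic acid O. In DMSO-d6 it is missing an aromatic proton and an oxymethine proton, and both turn up as broad singlets on adding D2O. My own view is that they start out too wide to tell from the baseline. It would be a leap to say the peppermint compound does this too, but if it did, I could draw a substituent where a hydrogen belongs.

So a short count means a few microlitres of D2O into that very tube, the same acquisition again, and a fresh tally. I must integrate new humps as seriously as sharp lines. I can then get absent carbon shifts from room-temperature HSQC and HMBC, link the units by HMBC, and look for the ether by NOESY, including any recovered protons.

I'll take D2O to the spectrometer and draw the rings after the tally closes.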